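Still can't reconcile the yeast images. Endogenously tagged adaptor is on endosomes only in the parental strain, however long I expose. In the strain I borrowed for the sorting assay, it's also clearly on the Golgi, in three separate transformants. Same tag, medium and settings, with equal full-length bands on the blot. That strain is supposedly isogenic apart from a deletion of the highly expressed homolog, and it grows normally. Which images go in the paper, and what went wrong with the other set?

Both sets belong in the paper, labeled by genotype, and probably nothing went wrong. My best bet is that the abundant homolog normally occupies the Golgi binding sites, and your adaptor takes them when it is gone. Equal full-length bands fit redistribution, and three transformants make a tagging accident unlikely. Your adaptor may even be standing in for the homolog, which could explain the normal growth.

The quickest test is to put the homolog back into the borrowed strain on a centromeric plasmid with its own promoter, alongside an empty vector. If the Golgi signal disappears, the deletion is responsible. Also delete the homolog afresh in your tagged parent, because all three transformants share whatever else the borrowed strain carries. If add-back fails despite expression and the fresh deletion shows nothing, suspect a background mutation, and cross the strains to see whether the pattern segregates independently of the deletion.

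The other real possibility is that the deletion alters trafficking, so that a lipid or partner that recruits your adaptor accumulates at the Golgi. Add-back would reverse that too. Competition becomes more convincing if the homolog itself sits on the Golgi, other Golgi and endosome markers look normal, and a homolog mutant that cannot bind there fails to displace your adaptor. Use Sec7 for the late Golgi and Vps8 for endosomes, since yeast puncta are easily confused, and score the fraction of Sec7 puncta carrying adaptor in about 100 cells from each of three cultures.

Show the parental strain as the wild-type localization, with the deletion and add-back beside it at identical display settings, plus the blot. Say that Golgi signal was undetectable in wild type, since a small or transient pool could still be there.

Do revisit the sorting assay, because it was run in a background where your adaptor may be doing an extra job. Repeat the key result with the homolog present before describing it as the adaptor's normal function.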